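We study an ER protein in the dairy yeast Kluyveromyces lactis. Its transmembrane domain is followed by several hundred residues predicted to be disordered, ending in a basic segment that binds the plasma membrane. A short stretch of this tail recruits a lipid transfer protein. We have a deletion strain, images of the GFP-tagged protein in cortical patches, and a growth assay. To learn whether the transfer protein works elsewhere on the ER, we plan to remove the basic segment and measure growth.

Move the transfer protein by grafting only its binding region onto a well-behaved ER resident, and keep the truncation as a comparison. The reason follows from what produces a growth result.

Growth depends on how much usable tether there is, where it sits, and whether it recruits its partner. Reading growth as an effect of location assumes that the other two stay constant. But removing an anchor leaves a long disordered chain loose at one end. In Saccharomyces cerevisiae, tagged Ist2 in that state mislocalizes and appears to aggregate, even from its own promoter, while a substitute anchor rescues it. Poor growth could therefore mean lost functional protein, and choosing dim transformants is no dependable remedy. Each factor needs its own control.

1. Pilot several grafts, since this design is untested. Place the binding region on the cytosolic side.
2. Space it away from the ER. For Ist2, the binding region alone makes too short a linker, and 23 or 40 extra residues on the ER side suffice. Use these as starting lengths.
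3. Image each construct beside the full-length protein and an ER marker. Use the deletion strain, because a native copy could mask defects through dimerization. General ER targeting should include a nuclear ring, whereas peripheral patches overlapping a tricalbin indicate contact sites. Redesign if weak signal or stray puncta recur across transformants.
4. Image partner recruitment separately. Include a binding-site mutant to reveal the cytosolic background.
5. Test function independently, using growth and a reporter for the transferred lipid.
6. To ask whether the basic segment itself matters, replace it with a prenylation anchor. This restores tethering, so it will not relocate the partner.

The evidence concerns one tether, aggregation is inferred from microscopy, and other labs' results are mixed. Let your own images establish whether this protein tolerates a free tail.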